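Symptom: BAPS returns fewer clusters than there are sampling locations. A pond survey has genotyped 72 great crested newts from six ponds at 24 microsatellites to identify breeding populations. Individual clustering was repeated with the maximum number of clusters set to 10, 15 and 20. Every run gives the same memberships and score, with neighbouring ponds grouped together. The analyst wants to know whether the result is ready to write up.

Repeatable runs can mislead when a sample contains roughly a thousand individuals or more, because a modest maximum then gives a coarse starting partition that can lose small, weakly separated groups. This survey has only 72 newts. A maximum of 20 already allows starting clusters averaging three or four animals, so there is no reason to push it higher. Accept the stable partition, which lies well below the limit, and report its log marginal likelihood and your settings. Make the usual check for siblings. Neighbouring ponds often share one breeding population.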